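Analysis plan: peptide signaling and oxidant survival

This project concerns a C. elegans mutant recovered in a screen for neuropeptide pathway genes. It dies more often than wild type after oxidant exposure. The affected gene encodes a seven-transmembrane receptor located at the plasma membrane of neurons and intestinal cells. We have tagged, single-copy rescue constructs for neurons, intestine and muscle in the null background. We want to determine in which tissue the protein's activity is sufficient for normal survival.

Most people would begin by comparing the rescue lines and assigning activity to the tissue that restores survival. That approach is appropriate here.

It can mislead when the restored protein is a convertase, which may be secreted and can sometimes rescue from tissues with no detectable substrate. Intestinal enzyme can even equal or exceed neuronal enzyme in insulin-dependent dauer formation. Evidence for this is sparse and laboratories' results are mixed, with other phenotypes rescued only from specific neurons. Anyone studying such an enzyme should check several tissues and confirm by tissue-specific removal. Our protein is a receptor held in the membrane of the cell that makes it, so we will proceed conventionally.

1. We will use the existing null background. It already has a measurable defect and needs no sensitizing mutation.

2. We will image the tag in every line to verify tissue restriction, surface localization and broadly comparable expression.

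3. We will expose synchronized young adults from all lines in parallel with wild type and non-transgenic mutant siblings. Dose, duration and temperature will be fixed beforehand.

4. A scorer unaware of genotype will count deaths on replicate plates across independent days. Missing animals will be recorded and excluded under the same rule for all strains.

5. We will calculate fractional rescue as (M − T)/(M − B), where M, T and B are the proportions dead among mutants, transgenics and wild type. Zero indicates no rescue, and one indicates complete rescue. Confidence intervals will account for variation among plates and days.

6. We will interpret reproducible rescue as evidence that receptor activity in that tissue suffices, fully or partly, for protection. A failure will be interpreted only if expression was confirmed.

The ligand may arrive from elsewhere, but the receptor responds where it is expressed. Our claim of sufficiency therefore needs no secretion tests, cleavage blots or additional knockouts.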